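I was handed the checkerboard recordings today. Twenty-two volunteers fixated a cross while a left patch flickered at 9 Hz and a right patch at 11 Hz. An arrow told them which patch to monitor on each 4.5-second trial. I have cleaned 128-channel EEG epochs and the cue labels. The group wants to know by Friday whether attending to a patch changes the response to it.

My first decision is where to measure. Each response will probably peak opposite its patch, and choosing those electrodes from pooled conditions would avoid circularity. But that assumes attention just scales a fixed map. The attention effect can lie on the same side as the patch, so I could miss it entirely. Broadening of the response might explain such a shift, though that is untested. Contralateral gain also occurs, so I need to search the whole scalp.

I'll drop the first 0.5 seconds, then detrend and Fourier transform the remaining four, which hold whole cycles of both tags. From the single-trial complex coefficients F, I'll compute evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, per electrode and condition. Each volunteer then gets attended minus unattended maps, separately for each patch and measure.

Next I need neighbours. About seven per electrode should suit this cap, and I must check that they link across the midline.

For the cluster-based permutation test, I'll threshold paired t-values at p < .05 and sum adjacent values of the same sign. I'll randomly flip the signs of volunteers' whole difference maps 2,000 times, saving the largest absolute cluster sum each time. A single test would need to beat the 95th percentile. With two tags and two measures, Bonferroni correction makes that the 98.75th.

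To compare measures, I'll average within clusters, convert power to amplitude, and take (attended − unattended)/(attended + unattended). Each person's electrodes should come from the other 21, or selection will inflate the index.

Finally, I'll plot attended, unattended, and difference maps together. Pure gain should give a difference shaped like the response. Both tags are in the alpha band, and spontaneous alpha is stronger ipsilateral to the attended side, so I'll check that any effect peaks narrowly against neighbouring frequency bins. Friday's report won't claim exact boundaries or cortical sources.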